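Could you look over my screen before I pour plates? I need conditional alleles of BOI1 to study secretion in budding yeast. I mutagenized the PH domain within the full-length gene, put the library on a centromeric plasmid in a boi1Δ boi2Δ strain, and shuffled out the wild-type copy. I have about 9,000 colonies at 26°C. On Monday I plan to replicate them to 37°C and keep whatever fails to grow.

Add a 35°C replica on Monday. Mutations near Boi1's predicted lipid pocket can stop growth at 35°C yet allow it at 37°C, possibly because heat raises PI(4,5)P2 enough to offset weak binding. Your plan would discard those colonies, and no later retest could bring them back.

1. Replicate every master to 26, 35, and 37°C, and score after two days. If you can manage only one warm set, make it 35°C.
2. Keep anything that grows at 26°C and fails on either warm plate, including colonies that look healthy at 37°C.
3. Spot the candidates beside wild type at 26, 30, 35, and 37°C, with a thermometer in each incubator. Repeat any result in which the hotter plate grows better.
4. Record growth at each temperature, and run your secretion assays wherever that allele grows worst.

Redo the series if you integrate or truncate an allele, since dosage and construct can change its behavior. The evidence for this recovery is limited to a few related alleles, so only your paired warm plates will show how often it occurs in your library.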